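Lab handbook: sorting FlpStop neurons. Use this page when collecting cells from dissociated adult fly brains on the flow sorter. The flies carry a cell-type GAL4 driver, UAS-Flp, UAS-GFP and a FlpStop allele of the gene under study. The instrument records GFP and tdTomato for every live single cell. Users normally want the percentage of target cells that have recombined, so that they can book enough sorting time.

1. Look up whether your target cells express the host gene, and write down a prediction for each allele. A UAS reporter can stay dark despite GAL4 and Flp, apparently because it is silenced along with its locus. Sorting longer will not fix this.
2. Expect few or no red events when the gene specifies a transmitter the cells do not use, as with VGlut in cholinergic Mi1. Judge receptor genes separately, since these neurons can express Rdl.
3. Cross doubtful or dark alleles to nSyb-GAL4 with UAS-Flp. A red subpopulation proves the allele can work. If none appears, check the stock and cross.
4. Run your own driver with an allele known to label those cells. This tests the driver, Flp and detection.
5. Divide double-positive events by all GFP-positive events. Report this as a minimum for inversion, and accept zero if both controls work.
6. If inversion itself matters, sort the green, non-red cells for orientation-specific PCR. The silencing explanation has little direct support, and fluorescence cannot separate it from failure to flip.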